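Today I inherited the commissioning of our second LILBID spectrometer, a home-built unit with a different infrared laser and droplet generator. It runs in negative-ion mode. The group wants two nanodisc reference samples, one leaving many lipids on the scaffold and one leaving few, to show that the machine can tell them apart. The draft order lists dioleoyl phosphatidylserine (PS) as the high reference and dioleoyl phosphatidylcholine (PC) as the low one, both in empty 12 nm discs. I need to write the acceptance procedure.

Both references have dioleoyl chains, so they should give nearly the same count, and a healthy instrument could fail this test. PS was presumably picked for its charge and hydrogen bonding, but those do not keep more lipid on the scaffold. Dioleoyl phosphatidylglycerol (PG) would tie as well. The hardware is new, but we are still breaking discs by laser desorption and detecting negative ions.

I will make dioleoyl PC the high reference and dimyristoyl PG the low one, aiming for roughly a twofold contrast. An 8 nm scaffold should take a few more lipids off the low reference. Dimyristoyl or dipalmitoyl PC would be poor substitutes, since PC stays high with those chains too.

My procedure will be as follows.

1. I will accept only batches that look uniform by size exclusion, and watch the spectra for scaffold trimers and tetramers. Pure dioleoyl phosphatidylethanolamine is out as a low reference because it assembles poorly.
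2. Starting from 50 mM ammonium acetate near pH 7, I will ramp the laser until I see scaffold monomers with resolved adducts, then lock the energy. I cannot assume the old machine's setting transfers.
3. I will record each bare scaffold on this unit and take full widths at half maximum in mass units. Then N = (width with lipids − bare width) / lipid mass. I will label N as a measure of spread, so nobody confuses it with the mean, which is centroid shift / lipid mass.
4. I will cross-check against the individual adduct peaks. A gap of one or two lipids will not count unless repeats support it.
5. For later users with crowded protein spectra, I will suggest dimyristoyl PG together with an activity check, as headgroups can shift oligomeric state and function.

Evidence for transfer between instruments is lacking, so I will set numerical tolerances from our own repeat runs.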